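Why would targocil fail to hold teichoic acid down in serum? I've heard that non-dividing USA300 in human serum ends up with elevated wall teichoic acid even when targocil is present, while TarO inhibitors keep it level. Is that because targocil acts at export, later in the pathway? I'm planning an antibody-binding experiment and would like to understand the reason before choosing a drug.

People usually choose and explain inhibitors by pathway position, but position doesn't tell you how well a drug works under your conditions. The effect you describe is real: after 16 hours in serum, 128 µg/ml targocil leaves D-alanylated wall teichoic acid (WTA) above the broth level. Its cause is unknown.

These compounds differ chemically and may differ in potency, so the step need not be responsible. Too little active targocil might reach its target, and it may be inhibiting partly. Don't extend the shortfall to broth, other doses or other export inhibitors.

You can choose without knowing why. Tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout the incubation completely prevents the rise, leaving the original WTA in place and untested.

Confirm this using equal cell numbers from starting broth, untreated serum and treated serum, with an alcian blue-stained native gel and an enzymatic D-alanine assay. Given a rise in serum, (inhibitor − broth)/(serum − broth) should be near zero, with viability maintained. Use a TarO inhibitor, and interpret binding once it passes.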